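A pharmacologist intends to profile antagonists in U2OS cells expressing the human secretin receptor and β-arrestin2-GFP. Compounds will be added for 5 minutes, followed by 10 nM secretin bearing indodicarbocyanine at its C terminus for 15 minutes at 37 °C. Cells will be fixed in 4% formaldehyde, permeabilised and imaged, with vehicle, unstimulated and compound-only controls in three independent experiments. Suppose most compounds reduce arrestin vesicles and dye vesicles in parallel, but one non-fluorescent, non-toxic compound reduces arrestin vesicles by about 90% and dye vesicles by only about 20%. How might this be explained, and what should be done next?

The two channels report different events. GFP vesicles show arrestin remaining with internalised receptor, whereas dye vesicles show uptake of ligand. A competitive antagonist should reduce both, as most of these compounds do, but secretin receptor internalisation need not depend strongly on arrestin.

One concern is that the dye could mark something other than receptor-mediated uptake. Cyanines can associate with membranes, and dye released by proteolysis can linger in endosomes. However, a background large enough to leave 80% of the signal would also persist with the other antagonists. Their parallel inhibition argues against it, and fluid-phase uptake at 10 nM should be small.

Processing could also distort the comparison. Secretin has no lysines, so formaldehyde may anchor it poorly and permeabilisation may wash some away. That loss should affect all wells and would not readily preserve dye with just one compound. Selective loss of GFP signal is similarly unlikely after fixation and washing, and would show as dimmer diffuse fluorescence in the compound-only wells.

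The remaining concern is unequal sensitivity. Dye vesicle counts can stay high as each vesicle dims, while arrestin spots drop below the threshold set by cytoplasmic GFP. This could exaggerate the split, but ordinary partial antagonists should then show it too. Integrated intensities and a secretin dilution series would check this directly.

The likeliest explanation is that the compound suppresses arrestin recruitment or its retention on endosomes while largely sparing secretin binding and uptake. It is a candidate pathway-selective, possibly allosteric, inhibitor. The next steps are concentration-response curves for both channels, a live-cell arrestin recruitment assay, and measurements of secretin binding and cAMP. An unrelated receptor would distinguish a secretin receptor effect from general inhibition of arrestin or receptor kinases, and uptake in cells lacking both β-arrestins would test whether internalisation is truly independent of them.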